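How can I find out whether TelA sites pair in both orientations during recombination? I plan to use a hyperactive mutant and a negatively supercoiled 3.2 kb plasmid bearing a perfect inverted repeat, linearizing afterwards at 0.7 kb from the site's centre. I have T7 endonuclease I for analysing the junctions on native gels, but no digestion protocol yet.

Best answer: People usually worry first about junction yield, but your supercoiled substrate already favours recombination.

The harder issue is that you want to learn which parts were neighbours by cutting a symmetric assembly apart. That works only while some neighbours stay attached, and symmetry may invite additional cuts, though this hasn't been proved.

Your evidence for joined like arms would be bands at 5.0 and 1.4 kb. Free arms measure 2.5 and 0.7 kb however the sites paired, so you could overlook an orientation altogether.

Expect those free arms to dominate. T7 endonuclease I acts on these junctions as though it cut all four strands, even with just 3 units for 10 minutes at 30 °C, and an asymmetric centre won't dependably help. Purify each slow species, then try less nuclease and a time course, looking for 5.0, 3.2 and 1.4 kb. Include junction without nuclease and digested unreacted linear plasmid. Gentler conditions aren't guaranteed to work, so if you get only single arms, report the orientation as undetermined.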